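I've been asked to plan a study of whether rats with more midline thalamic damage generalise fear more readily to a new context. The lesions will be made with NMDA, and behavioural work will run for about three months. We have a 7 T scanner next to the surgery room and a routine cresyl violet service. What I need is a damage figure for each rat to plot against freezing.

That plot depends on my volumes. Low-magnification cresyl violet gives about half the volume found with the neuronal marker NeuN, and reads smaller after months. T2 brightness one hour after surgery separates successes from failures, but averages five times final size, too variably to correct. A faint signal probably means failure. Labs get differing results, so I'll first scan a few NMDA and vehicle rats at one and 24 hours and compare both stains blind. Then I'll screen by scan and plot freezing against NeuN-free volume, calculated as summed outlined areas times section spacing.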